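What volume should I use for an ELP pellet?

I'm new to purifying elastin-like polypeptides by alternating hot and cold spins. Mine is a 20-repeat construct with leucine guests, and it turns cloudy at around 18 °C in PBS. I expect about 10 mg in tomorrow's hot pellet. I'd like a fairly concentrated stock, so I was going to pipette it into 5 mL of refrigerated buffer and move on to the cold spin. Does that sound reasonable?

Use about 30 mL, and bath sonicate on ice before that cold spin.

Clouding at 18 °C tells you where assembly starts on heating. For short, hydrophobic ELPs, disassembly can require temperatures some 15–20 °C lower, which puts you around freezing. Long versions can dissolve easily in refrigerated buffer while yours stays as particles and sediments with the debris. The risk rises above roughly 0.4 mg/mL, and you are proposing five times that.

Keep tomorrow's warm step as short as aggregation allows, spin without delay, and chill the pellet immediately. Your room is probably above the transition too. Add ice-cold buffer and start with 30 minutes of sonication, replacing ice as it melts.

Not every lab sees the same behavior, and the benefit hasn't been quantified, so check yours. Cold-spin a little and see on a gel which fraction holds the ELP. If much of it sediments, give the batch more cold buffer and another sonication. Test recovery on a small scale before trying any stock above 1 mg/mL.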